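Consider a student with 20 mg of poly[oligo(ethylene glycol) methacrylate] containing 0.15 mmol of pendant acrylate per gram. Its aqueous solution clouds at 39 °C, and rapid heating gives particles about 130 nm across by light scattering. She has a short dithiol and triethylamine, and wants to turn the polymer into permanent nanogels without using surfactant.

She should dissolve the polymer, 1.5 µmol of dithiol and catalytic triethylamine together in 40 mL of tetrahydrofuran. This mixture is promptly dripped into 120 mL of vigorously stirred deionized water at 70 °C and kept there for two hours, vented in a fume hood. Co-precipitation is thought to bury the reagents among the acrylates. Heating them in water instead can yield similarly sized aggregates that never crosslink effectively. Because support comes from a single copolymer, she should cool her product and measure again: nanogels swell, while uncrosslinked aggregates disappear.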